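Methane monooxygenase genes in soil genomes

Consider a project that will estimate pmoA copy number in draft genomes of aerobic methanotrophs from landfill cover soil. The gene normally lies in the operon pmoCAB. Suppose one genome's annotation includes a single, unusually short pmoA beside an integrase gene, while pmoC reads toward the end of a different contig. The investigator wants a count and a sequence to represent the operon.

The usual approach is to count annotated genes, which misses any copy surviving only as uncalled DNA. In several ANME-1 archaeal genomes, a truncated mcrA between integrases is annotated while a fragment beside its operon partners is not. Gene prediction might reject the piece for lacking an end, or the piece might score too weakly as coding sequence. Similar signs in another operon warrant the same check.

Confirm the short gene's length and neighbors. Then, most importantly, search the raw DNA between pmoC and the contig end against a full-length pmoA, using six-frame translation or nucleotide alignment. Align any fragment and the short gene to that reference. Complementary pieces at contig ends fit one split gene. Overlapping pieces with different neighbors suggest two loci, provided the bin represents one strain. If too little DNA remains, leave the count open and, where it matters, try long reads or PCR across the gap.

If two loci are supported in the landfill genome, report two likely copies and represent the operon with the fragment beside pmoC.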